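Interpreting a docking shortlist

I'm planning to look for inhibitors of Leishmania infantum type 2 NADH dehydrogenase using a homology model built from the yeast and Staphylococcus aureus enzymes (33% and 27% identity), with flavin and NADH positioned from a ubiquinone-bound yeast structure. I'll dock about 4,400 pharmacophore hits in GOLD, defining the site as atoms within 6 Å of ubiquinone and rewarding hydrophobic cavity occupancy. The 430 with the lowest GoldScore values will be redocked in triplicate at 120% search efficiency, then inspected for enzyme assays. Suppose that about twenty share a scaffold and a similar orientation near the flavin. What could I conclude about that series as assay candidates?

Let's start with what the score means. GOLD was developed largely on crystal structures of soluble proteins with well-defined pockets. We have a roughly 30% identity model of a membrane-facing quinone site, with uncertain side chains and no lipid. Misplaced poses are therefore plausible, especially when we reward hydrophobic filling. That makes any binding mode tentative, although we could still get a useful shortlist for assays.

Now let's follow the ranking. Many docking programs report an energy, where lower is better, but GoldScore is a fitness, where higher is better. Taking the lowest 430 of 4,400 gives us roughly the worst-scoring tenth, probably enriched for compounds that are too small, make few contacts or clash. Redocking at 120% efficiency might rescue a few failed searches, but it cannot recover the top scorers we have already discarded.

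Could twenty matching poses redeem the series? Related molecules tend to score alike and adopt similar orientations, and we have already filtered by pharmacophore and confined them to a small site beside the flavin. We could easily see that agreement among poor fits.

So, as written, we could conclude only that this scaffold docks consistently and ranked poorly. It may not be inactive, but docking gives us no reason to prioritise it. We should sort in descending order, redock the highest 430, and check that the settings recover ubiquinone's pose in the yeast structure. A series emerging from that selection would be a reasonable set of assay candidates.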